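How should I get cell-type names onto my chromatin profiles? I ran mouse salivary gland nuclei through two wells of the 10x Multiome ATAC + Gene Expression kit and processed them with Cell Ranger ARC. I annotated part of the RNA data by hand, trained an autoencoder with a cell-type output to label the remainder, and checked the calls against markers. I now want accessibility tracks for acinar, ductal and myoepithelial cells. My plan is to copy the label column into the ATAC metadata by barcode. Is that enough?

A hasty answer would tell you to rebuild everything as an unsupervised integration, which would replace measured cell correspondences with estimated ones. Your plan is right.

The concern behind that advice applies when RNA and ATAC come from different cells and labels must cross a learned joint embedding. Adding an RNA-label classification loss to that embedding usually fails to improve transfer, and with GLUE it tends to reduce accuracy. In that setting, the default is to integrate without labels and then use nearest neighbors.

Your kit measured both modalities in each nucleus. The label reaches the chromatin profile through its barcode, so there is no learned alignment for your classifier to disturb. Go ahead as follows.

1. Use the barcodes in the Cell Ranger ARC matrices and fragment files. The raw RNA and ATAC barcodes differ, but the pipeline has already translated them to a common identifier.
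2. Combine the well identifier with the barcode, because the same barcode can occur in both wells.
3. Keep nuclei that pass quality control in both assays, and remove likely doublets. A good transcriptome does not guarantee a usable chromatin profile.
4. Join the label column on the combined identifier. Confirm that the join is one-to-one, and never rely on row order.
5. Leave nuclei without a trustworthy RNA call unassigned.
6. Pool fragments by cell type within each sample, normalize for sequencing depth, and export the tracks.
7. Inspect accessibility around familiar markers, such as Aqp5 for acinar cells and Acta2 for myoepithelial cells. If all the tracks look alike, check first for scrambled identifiers.

The labels on your tracks will be as reliable as your RNA annotation, which you have already checked.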